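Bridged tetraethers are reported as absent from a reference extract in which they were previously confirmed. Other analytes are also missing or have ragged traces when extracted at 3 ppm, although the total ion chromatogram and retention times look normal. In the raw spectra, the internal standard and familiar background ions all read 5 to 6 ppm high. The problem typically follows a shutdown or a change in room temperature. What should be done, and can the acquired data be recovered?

The mass calibration has drifted, pushing the ions outside the 3 ppm window, and the data are very likely recoverable. Re-extracting the reference at 10 ppm should restore the missing peaks and confirm this.

Recalibrate copies of the files against the internal standard and known background ions, ideally spanning the analyte masses. Correct each file separately, or each scan if the offset varies, then check an independent ion and return to 3 ppm. Failing that, centre the windows on the measured offset and check for interferences.

Before acquiring more, let the instrument stabilise, overnight after a full shutdown, then calibrate and enable a lock mass. Start each batch by requiring the reference to read within 2 ppm. Drift that continues at a steady room temperature warrants a service visit.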